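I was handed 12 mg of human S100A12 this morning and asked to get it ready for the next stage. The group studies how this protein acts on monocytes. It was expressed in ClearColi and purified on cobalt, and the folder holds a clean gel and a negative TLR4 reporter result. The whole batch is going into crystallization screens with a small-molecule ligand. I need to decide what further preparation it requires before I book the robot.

The strain makes me pause, because a negative TLR4 result does not show that a ClearColi protein is free of immune stimulants. Other bacterial products, probably lipoproteins, can come through a cobalt column and activate human monocytes. If I were adding this protein to such cells, I would treat it with polymyxin B resin and check it on monocytic reporters with plenty of CD14.

But all of this batch is going into crystallization drops. Nothing in a drop has receptors for bacterial ligands, and my readout will be diffraction. Eight hours on resin at room temperature would cost a day and possibly some protein, with no bearing on the answer. The extra reporter assay would not change my plans either.

I will therefore prepare it the usual way. I will run gel filtration to remove aggregates and exchange the buffer, pool the main peak, and concentrate it. Then I will add the ligand, spin out any precipitate and set up the screens. I can book the robot for tomorrow afternoon.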